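"Less colour, so less polysaccharide" is an easy misreading of bacteria grown on Congo red. The stain can suppress mutants whose envelopes are fragile, so there is simply less growth to take it up. Restoring the gene seems to confirm the mistake, since it restores resistance to the dye as well.

Brain imaging has a related trap. Slow calcium indicators, expressed strongly in the mouse dentate gyrus, raise the excitability of the neurons being recorded and can even provoke seizures. In both examples, the reporting tool contributes to the biology that it appears to reveal.

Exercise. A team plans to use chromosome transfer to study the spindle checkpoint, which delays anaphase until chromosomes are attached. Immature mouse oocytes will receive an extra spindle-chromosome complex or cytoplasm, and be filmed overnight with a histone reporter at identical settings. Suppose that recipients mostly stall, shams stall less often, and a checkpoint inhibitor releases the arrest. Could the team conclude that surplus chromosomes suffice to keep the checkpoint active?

Solution. All the evidence would come from living cells exposed to a probe, and probes can change function, sometimes chiefly in the experimental group. Imaging, like the calcium indicator, acts on the cells throughout the recording. Recipients may resemble the fragile mutant in tolerating the assay poorly, a possibility with some limited support in these oocytes. The inhibitor is no more decisive than restoring the gene, since it could release a checkpoint arrest whether or not imaging helped to trigger it. The team might credit chromosomes alone with an arrest that requires chromosomes and filming together.

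The conclusion is therefore premature. Identical settings do not ensure identical sensitivity to imaging. The team should divide recipients and shams from every batch into filmed and unfilmed sets, with reporter injection and culture matched, then score polar bodies simultaneously and confirm segregation by spreads. Filmed shams that lag behind unfilmed ones would point to stress on the microscope. If the recipients' deficit disappears without filming, with a suitably narrow confidence interval, it should be reported as imaging-dependent. If it persists, that portion belongs to the transfer, and the inhibitor should then be tested on unfilmed oocytes.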